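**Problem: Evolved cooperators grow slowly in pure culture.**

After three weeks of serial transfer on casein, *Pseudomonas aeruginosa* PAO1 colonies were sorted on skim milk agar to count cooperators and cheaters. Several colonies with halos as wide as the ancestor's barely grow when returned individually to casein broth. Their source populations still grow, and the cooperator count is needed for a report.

Most people first repeat the milk plates, which will give the same answer. Mutants in rpoS clear milk normally while exploiting others' secreted aminopeptidase, and may account for a quarter of the population.

Instead, patch every isolate onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, beside wild-type and rpoS controls. Little or no growth after 24 hours at 37°C marks a probable cheater. This proxy is only lightly validated, so check both passing and failing isolates on casein. Cheaters grow poorly alone but increase when rare among cooperators.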